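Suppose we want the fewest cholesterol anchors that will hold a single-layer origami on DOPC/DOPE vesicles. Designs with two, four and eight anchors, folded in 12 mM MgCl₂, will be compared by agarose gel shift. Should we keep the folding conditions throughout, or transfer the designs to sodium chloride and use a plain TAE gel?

In the first option, one supporting ingredient vastly outnumbers the molecules under study. At such an excess, even feeble interactions can govern the outcome. Concentrated ascorbate, supplied to feed electrons to a light-driven catalyst, can likewise dissolve the dye clusters that do the work, probably by displacing their counterions.

Here the abundant ingredient is magnesium, which can bridge DNA to lipid headgroups. Binding would read high, and two anchors might seem sufficient when they are not.

Take the second option, and remove magnesium from sample, vesicles, gel and running buffer. Merely adding NaCl is unreliable, since it disperses in the wells. Wash the origami five times on a 100 kDa filter with 50 mM HEPES, 500 mM NaCl, pH 7.6, confirm folding by microscopy, and prepare vesicles in that buffer. Run 1.5% agarose in magnesium-free 0.5× TAE on ice. Laboratories report mixed results, so rank the designs only after checking that anchor-free origami stays unshifted at the highest lipid concentration.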